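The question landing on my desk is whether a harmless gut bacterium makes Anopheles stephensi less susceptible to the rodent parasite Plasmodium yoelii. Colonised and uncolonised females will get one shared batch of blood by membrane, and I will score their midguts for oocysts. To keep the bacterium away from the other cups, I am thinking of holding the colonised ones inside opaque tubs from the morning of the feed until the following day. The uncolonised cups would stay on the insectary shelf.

The standard precautions are a shared feeding time and discarding unfed females, but neither removes the difference between tub and shelf. In Anopheles coluzzii given Plasmodium falciparum by membrane, dark enclosure before, during and after feeding increases both the proportion infected and the oocyst counts over standard lighting. It does so with feeding time matched and no detectable difference in meal size. The effect is not established for my pair of species, but if it carries over, my tubs could mask real protection by the bacterium.

Why would an enclosure do that? Darkness might mimic natural feeding and resting conditions, though the enclosure could instead act through temperature, humidity or disturbance. My decision does not depend on the answer, since covered against uncovered is a confounded comparison in every case.

I can keep the groups apart and still treat them alike. Each will have its own tubs of the same model, closed and opened together, with identical covering at the feeder and both groups on each shelf. I will order a second set of tubs for the uncolonised cups.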